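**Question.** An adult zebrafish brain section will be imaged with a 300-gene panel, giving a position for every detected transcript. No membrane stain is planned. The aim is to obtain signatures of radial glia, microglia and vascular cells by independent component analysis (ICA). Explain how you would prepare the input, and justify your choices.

**Model answer.** Point detections must be grouped before their associations can be estimated. Groups that are too small rarely contain related items together, so a common source may appear to be several unrelated ones.

Here the groups are square bins. In mouse brain, cell-sized bins give many single-gene components, probably from sparse counts, whereas 40 µm bins preserve multigene signatures even for scattered cells. Fine bins might likewise break up the fish signatures, but cell density and the panel differ, so the limit needs measuring.

I would try 40 µm first, alongside 10, 20, 30, 60 and 90 µm. For each grid, I would remove bins below five transcripts, normalize, fit about 100 components and count genes with standardized loadings of |z| ≥ 3. I would select a width clearly above any surge in single-gene components that still resolves the anatomy needed.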